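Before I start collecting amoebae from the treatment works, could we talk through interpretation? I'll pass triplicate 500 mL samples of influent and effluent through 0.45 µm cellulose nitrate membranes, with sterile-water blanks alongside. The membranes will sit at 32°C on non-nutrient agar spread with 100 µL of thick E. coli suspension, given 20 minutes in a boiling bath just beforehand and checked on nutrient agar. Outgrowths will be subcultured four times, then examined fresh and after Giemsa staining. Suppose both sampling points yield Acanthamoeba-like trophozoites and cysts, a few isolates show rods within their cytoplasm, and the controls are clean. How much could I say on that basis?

Food supply is the first consideration, since boiled bacteria can support slower growth than live ones and cannot replenish themselves. Roughly, 100 µL of thick suspension supplies 10⁸ to 10⁹ cells. At around a thousand bacteria per new amoeba, that supports 10⁵ to 10⁶ amoebae, far more than visible outgrowth requires, and each subculture renews the supply. Acanthamoeba grows well on heat-killed E. coli. Fussier amoebae might be missed, but that cannot undo positive recoveries.

The rods need more care. Four transfers greatly dilute non-replicating material from the water, but live environmental bacteria can travel along, and freshly eaten dead E. coli still stain. Rods confined to a few isolates, despite identical food, favour an isolate-specific association, although feeding state also varies.

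The results would support viable, Acanthamoeba-like amoebae in both influent and effluent, with a few isolates containing apparently intracellular bacteria. Clean controls make laboratory contamination and surviving food bacteria unlikely. Because one viable cyst can make a filter positive, the results show presence after treatment without measuring removal. Confirming the genus and genotype needs 18S sequencing, while calling the rods endosymbionts needs 16S identification and FISH showing persistence inside the cells.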